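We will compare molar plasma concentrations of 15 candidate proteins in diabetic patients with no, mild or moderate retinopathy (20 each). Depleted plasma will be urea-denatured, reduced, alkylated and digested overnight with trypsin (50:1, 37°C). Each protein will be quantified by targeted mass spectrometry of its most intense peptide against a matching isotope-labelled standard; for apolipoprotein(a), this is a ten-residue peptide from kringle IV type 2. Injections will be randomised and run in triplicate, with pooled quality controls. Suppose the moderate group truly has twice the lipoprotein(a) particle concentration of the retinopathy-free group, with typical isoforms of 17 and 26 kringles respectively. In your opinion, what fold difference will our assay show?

Isotope dilution measures moles of peptide, which equal moles of protein only when the peptide occurs once per molecule. Each lipoprotein(a) particle carries one apolipoprotein(a), but kringle IV type 2 is the domain whose copy number varies between isoforms. That repetition is probably why this peptide is the most intense. Its signal reflects particle concentration multiplied by copy number.

Taking the isoform sizes as total kringle IV counts, as is conventional, nine kringles belong to the single-copy types. The moderate group therefore has 17 − 9 = 8 type 2 repeats, and the retinopathy-free group has 26 − 9 = 17. The expected ratio is 2 × 8/17, or about 0.94. If the same sequence also occurs in a few other kringles, the ratio rises slightly, to roughly 1.0–1.1. Mixed isoforms within patients will add scatter.

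The labelled standard cannot correct for copy number, and randomisation, triplicates and pooled controls will only make the misleading result more precise. Quantify a unique, single-copy peptide instead, such as one from the protease domain that is not shared with plasminogen. The type 2 peptide is worth keeping, since its ratio to the single-copy peptide estimates average repeat number.

As designed, the assay will show roughly 0.9-fold for moderate versus no retinopathy, which is essentially no difference, despite a true doubling of particles.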